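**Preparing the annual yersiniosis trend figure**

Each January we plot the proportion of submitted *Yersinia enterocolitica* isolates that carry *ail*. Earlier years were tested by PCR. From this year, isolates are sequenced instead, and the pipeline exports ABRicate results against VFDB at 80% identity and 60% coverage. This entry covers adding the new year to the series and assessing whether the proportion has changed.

A database screen finds only genes that closely resemble its stored references. These settings can lose *ail* from every *Y. enterocolitica* carrier, probably through reference divergence, and so create a false decline.

1. Record the database version and the species behind its *ail* entry, because releases may behave differently.
2. Process a sequenced, PCR-positive *Y. enterocolitica* from our archive exactly like the new isolates. This is the decisive check, since a miss invalidates the year's negatives. Hits for other virulence genes or *Y. pseudotuberculosis ail* cannot substitute, as both can persist during this failure.
3. Annotate the year's assemblies with Bakta, because annotation can recover what the screen overlooks.
4. Align candidates to same-species Ail, using cutoffs that distinguish archived positives from negatives. This keeps OmpX out of the count.
5. Review negatives carrying *ystA* or virulence plasmid genes, which usually accompany *ail*.
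6. Plot only confirmed calls, noting the method change, thresholds and controls. Mark an unvalidated year "undetermined" so that nobody reads it as zero.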